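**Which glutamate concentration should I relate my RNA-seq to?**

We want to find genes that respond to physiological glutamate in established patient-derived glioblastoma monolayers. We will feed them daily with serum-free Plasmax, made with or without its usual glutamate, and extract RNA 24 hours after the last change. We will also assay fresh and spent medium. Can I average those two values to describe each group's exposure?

Your harvest comes a full day after feeding, and cultures of this kind clear Plasmax's roughly 100 µM glutamate in about 3 hours. Your supplemented cells would probably have spent around 21 hours with next to none. Averaging the two readings would hide that, and a short gene list could be mistaken for indifference to glutamate.

Reports differ among labs, so measure your own exposure before paying for sequencing. Using your real density, volume and feeding routine, assay both groups at 0, 1, 3 and 24 hours, together with identically coated wells lacking cells.

If glutamate stays plentiful in the supplemented group and drifts steadily or not at all, your plan stands. If it plateaus or disappears later, fill in the curve with extra times. If it is nearly gone within hours while the cell-free wells retain it, describe the treatment as a daily pulse and report the curve. In that case, treat the next-day RNA as a sample taken long after the pulse, and add a harvest of both groups while glutamate is still present.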